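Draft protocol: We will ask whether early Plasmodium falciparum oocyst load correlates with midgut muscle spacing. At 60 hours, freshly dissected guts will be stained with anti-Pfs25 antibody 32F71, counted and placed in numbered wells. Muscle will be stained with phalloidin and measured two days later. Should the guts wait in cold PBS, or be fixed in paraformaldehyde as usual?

Comments: Combining a fixative with an antibody count raises the possibility that altered binding sites will make targets disappear. Indeed, 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes, so infected guts can look empty.

To bias a count, though, the alteration must come before the counting. Your parasite numbers are recorded on fresh tissue. Fixation may well spoil the Pfs25 site afterwards, but it cannot change those numbers, and phalloidin works well on aldehyde-fixed actin. Two days in buffer would only let the tissue deteriorate. Choose fixation:

1. Count with 32F71 on the unfixed guts, as drafted.
2. Fix each gut in 4% paraformaldehyde, wash it and refrigerate it.
3. Stain the muscle, and pair each measurement with that gut's recorded count.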